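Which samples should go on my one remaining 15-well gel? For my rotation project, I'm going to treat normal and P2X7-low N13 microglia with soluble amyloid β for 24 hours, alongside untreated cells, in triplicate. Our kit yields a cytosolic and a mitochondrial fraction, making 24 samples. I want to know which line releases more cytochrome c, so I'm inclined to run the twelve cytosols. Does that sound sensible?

Run the twelve mitochondrial samples. With that treatment, normal N13 cells lose around a third more mitochondrial cytochrome c but show slightly less in the cytosol, so your gel could pick the wrong line. They probably export it in microvesicles, though injury, with leakage and debris, hasn't been ruled out.

Probe for VDAC too, and normalise to it if treatment doesn't change it. I'd start with 100 × (1 − treated/untreated) for each line. Call that loss, as it may include degradation or reduced synthesis. Freeze the cytosols and compare those percentages.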